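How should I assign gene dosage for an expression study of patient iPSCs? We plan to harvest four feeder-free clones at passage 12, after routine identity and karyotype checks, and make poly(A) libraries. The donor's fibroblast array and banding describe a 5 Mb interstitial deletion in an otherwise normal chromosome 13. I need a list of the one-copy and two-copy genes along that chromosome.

Carrying a donor's map over to cultured cells depends on the abnormal chromosome being passed on faithfully. With ring chromosomes that can fail: they may rearrange or disappear in iPSCs, probably because exchanges between circular chromatids fuse or interlock them, so dosage has to be measured at the harvest studied.

That process needs a circle. Your deletion lies within an ordinary linear chromosome with both ends intact, whose chromatids separate normally after an exchange.

Use the donor's breakpoints. Intersect them with a gene annotation from the same genome build, label genes inside the interval one-copy and those outside two-copy, and list separately any that straddle a boundary.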